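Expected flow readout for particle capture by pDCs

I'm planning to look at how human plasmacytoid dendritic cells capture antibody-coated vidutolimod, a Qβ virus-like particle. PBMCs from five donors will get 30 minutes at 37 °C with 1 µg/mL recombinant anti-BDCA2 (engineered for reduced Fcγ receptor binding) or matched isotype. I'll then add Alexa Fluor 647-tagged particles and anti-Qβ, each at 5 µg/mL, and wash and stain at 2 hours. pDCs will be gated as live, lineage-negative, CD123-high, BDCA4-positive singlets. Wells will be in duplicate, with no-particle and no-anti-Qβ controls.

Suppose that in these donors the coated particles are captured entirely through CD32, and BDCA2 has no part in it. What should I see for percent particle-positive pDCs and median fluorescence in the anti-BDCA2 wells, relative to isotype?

Let's follow a pDC through the experiment. During the first 30 minutes, antibody binds BDCA2, triggers Syk signalling and starts pulling that receptor inside. Coated particles then arrive, and the cell has two hours to collect them through CD32. We can still identify it afterwards because our gate uses CD123 and BDCA4.

Could the bound antibody hinder capture by crowding or disturbing the surface? The isotype would miss that, but the effect would have to deny particles a substantial share of CD32. We are coating one receptor species, which is being cleared from the surface, while the particles bind CD32 through many contacts. BDCA2 signalling strongly suppresses interferon production, but that does not imply a loss of binding, and our readout counts both surface and internal particles. Any effect should be small.

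Could the antibody's own Fc occupy CD32 or drag it inside along with BDCA2? With an intact Fc, that would be a serious concern. Here the Fc is engineered for reduced binding, so residual engagement should compete poorly with multivalent immune complexes.

We should therefore see about the same percentage of particle-positive pDCs and the same median Alexa Fluor 647 fluorescence with anti-BDCA2 as with isotype, giving within-donor ratios near one. Both conditions should sit well above the no-anti-Qβ wells, with the no-particle wells defining background. If nearly all pDCs are positive, the median across the whole pDC gate will be the more sensitive comparison.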